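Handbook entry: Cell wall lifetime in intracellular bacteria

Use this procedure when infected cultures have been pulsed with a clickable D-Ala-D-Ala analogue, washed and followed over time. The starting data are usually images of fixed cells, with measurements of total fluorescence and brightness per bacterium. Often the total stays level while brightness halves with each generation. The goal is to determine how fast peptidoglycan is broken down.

1. Treat a level total as unresolved. Washing may leave free or precursor-bound probe inside cells. Wall label obeys dL/dt = I − kL, where I is incorporation and k is the turnover constant, so continued supply can hold it near I/k despite rapid breakdown. Adjusting for growth leaves this error intact.

2. Establish a fast, reversible block, because everything else depends on stopping incorporation. Give inhibitor and probe together and confirm that labeling fails. For Chlamydia, use 125 µM MP265 or the more toxic A22 at 75 µM. Species with MreB-independent septal synthesis may require something else. Avoid β-lactams, which allow incorporation, and D-cycloserine, which boosts it.

3. Divide pulsed, washed wells among inhibitor, vehicle and excess unlabeled D-Ala-D-Ala. Comparing them shows how much loss is hidden. Competition alone may scarcely reduce relabeling.

4. Fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly. Early points matter because chlamydial label can disappear roughly ten times faster than an ordinary chase suggests.

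5. Wash the inhibitor out of additional wells at one hour, and fix after 30 and 60 minutes without probe. Reappearing label demonstrates both a reservoir and active bacteria, although it cannot separate storage from recycling. Stronger recovery with D-cycloserine, which depletes native dipeptide, supports this reading.

6. Integrate background-subtracted fluorescence per inclusion or infected cell so that division does not count as loss. Fit the inhibitor series to L(t) = A·exp(−kt) + C, where A is the decaying signal and C is the plateau. Calculate the half-life as ln(2)/k.

7. Counterstain the bacteria, assay viability and repeat with a second inhibitor, since lysis or detachment also removes signal.

8. Report k as label loss during synthesis arrest, because the drug might alter degradation. Evidence for rapid turnover comes from Chlamydia's narrow ring, and a full sacculus may really be stable. If blocked and ordinary chases agree, the ordinary one is sufficient.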